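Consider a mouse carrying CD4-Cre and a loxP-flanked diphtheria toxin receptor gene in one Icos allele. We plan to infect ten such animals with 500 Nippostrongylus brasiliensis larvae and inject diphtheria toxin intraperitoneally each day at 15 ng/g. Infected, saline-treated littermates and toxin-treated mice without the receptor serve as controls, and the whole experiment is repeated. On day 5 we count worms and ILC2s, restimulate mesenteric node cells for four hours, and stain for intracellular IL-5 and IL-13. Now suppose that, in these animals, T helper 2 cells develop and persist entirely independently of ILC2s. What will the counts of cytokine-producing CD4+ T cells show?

We first ask whether the toxin could kill activated T cells directly, since they also express ICOS. That would require them to retain the receptor gene, but CD4-Cre excises it efficiently at the double-positive stage in the thymus. Mature CD4+ T cells are therefore toxin-resistant, and rare escapees are too few to shift the totals. ILC2s keep the gene and are depleted, while our receptor-free controls cover nonspecific toxicity. Worm clearance may be delayed, but on day 5 all groups will have had broadly similar antigen exposure. With T helper 2 cells independent of ILC2s, we expect about the same numbers of IL-5- and IL-13-producing CD4+ T cells in depleted mice as in both control groups.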